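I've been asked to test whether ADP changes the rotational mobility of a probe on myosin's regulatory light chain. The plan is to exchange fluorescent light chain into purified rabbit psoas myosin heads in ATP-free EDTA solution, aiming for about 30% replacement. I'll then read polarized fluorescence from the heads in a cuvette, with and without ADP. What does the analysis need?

Partial exchange without ATP reminds me of what happens in skinned psoas fibers, where labeled light chain ends up brightest near the center of the thick filament and can pass for a structural feature. Not every lab gets the same result, so with fibers I would check my intensity profile against a uniformly labeled model blurred by my optics.

But my exchange and my measurement both use purified heads in solution. There are no sarcomere zones to label unevenly, and no spatial profile to correct. Ordinary anisotropy will do.

After exchange I'll restore magnesium and remove free light chain, whose faster tumbling would lower the reading. I'll subtract buffer blanks and measure vertical and horizontal emission under vertical excitation, calling them VV and VH. Horizontal excitation gives the detection correction G = HV/HH. The anisotropy is then r = (VV − G·VH)/(VV + 2G·VH).

I'll hold temperature and protein concentration constant and compare r directly, with and without ADP, across replicate preparations.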